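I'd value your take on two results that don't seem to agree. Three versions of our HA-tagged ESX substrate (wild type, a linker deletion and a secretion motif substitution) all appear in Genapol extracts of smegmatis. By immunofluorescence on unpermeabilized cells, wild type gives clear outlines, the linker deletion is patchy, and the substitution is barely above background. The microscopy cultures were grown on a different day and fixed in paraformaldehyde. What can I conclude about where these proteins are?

Wild type is probably surface exposed, while both mutants are unresolved. The results can both be right, because Genapol can release surface, buried or leaked protein, while staining requires an accessible HA tag. A motif substitution can leave a substrate fully extractable yet barely stainable, so don't assume yours is export-negative or treat its band as background. The linker deletion's patchiness could reflect reduced export or a tag held too close to the envelope.

To firm this up, split one mid-log culture of each strain between both assays, include an untagged control, and check these explanations in order:

1. Genapol may be releasing unexported protein. Blot extracts beside lysates at equal cell equivalents and probe for GroEL2 or RpoB. If the marker appears, shorten the extraction and handle cells more gently. A clean result still allows a buried envelope pool. If your substrate has its own upstream esx pair, deleting that pair may give a better negative control. Check that the protein remains in cells but disappears from extract and medium.
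2. Expression may have differed between days. Comparable full-length HA bands in the matched lysates remove that concern. Keep Tween identical too, since it strips surface material.
3. Fixation may have altered antibody access. Stain live cells on ice before fixing, with a cytoplasmic HA control if available.

If the pattern holds, you can report motif-dependent surface exposure of the tag. If it remains ambiguous, try proteinase K shaving of intact cells. Until then, describe all three as Genapol-extractable.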